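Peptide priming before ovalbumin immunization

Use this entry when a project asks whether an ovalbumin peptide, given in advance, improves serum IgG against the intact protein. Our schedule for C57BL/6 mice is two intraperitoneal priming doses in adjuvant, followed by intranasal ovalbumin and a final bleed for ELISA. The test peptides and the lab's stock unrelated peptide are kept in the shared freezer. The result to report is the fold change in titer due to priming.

1. Prime three concurrent groups with test peptide in adjuvant, stock peptide in adjuvant, or adjuvant alone. Even a nonhomologous peptide can reduce later titers about threefold, mimicking benefit in a two-group comparison.
2. Complete identical ovalbumin courses, because silence after priming cannot establish inertness. Suppression is thinly documented, so check our stock this way.
3. Compare log10 titers using ANOVA and Tukey intervals to see which group moved.
4. Report enhancement, as 10^difference over adjuvant alone, only if the test group beats both others. A stock group below adjuvant alone indicates suppression.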